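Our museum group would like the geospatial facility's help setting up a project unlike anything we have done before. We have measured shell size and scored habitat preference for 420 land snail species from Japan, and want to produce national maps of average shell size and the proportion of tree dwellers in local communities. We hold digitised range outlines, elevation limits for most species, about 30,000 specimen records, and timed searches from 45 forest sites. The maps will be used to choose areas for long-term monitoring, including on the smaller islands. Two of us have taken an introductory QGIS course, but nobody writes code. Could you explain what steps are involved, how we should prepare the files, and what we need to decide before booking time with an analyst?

This is feasible in QGIS without coding. The analyst would trim each range to its elevation limits, overlay a grid, calculate mean shell size and the proportion of tree dwellers per cell, and test both against your 45 searches. Ask for a Model Designer workflow you can rerun.

Prepare these files, with an identical species ID throughout:

- Save the ranges in one GeoPackage with a known coordinate system.
- Give each species one spreadsheet row holding size, habitat and elevation limits, leaving unknowns blank.
- List specimens with decimal coordinates, date, location accuracy and datum, since the old Tokyo datum is about 450 m off.
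- List searches by site and species, with counts, coordinates and effort.

Before booking, settle these choices:

- Pick one size measure and a rule for partly arboreal species. I'd use the geometric mean of the largest adult dimension, so giants don't dominate.
- Choose a resolution. I'd start with Japan's standard 10 km mesh, treating small islands individually using specimens and checklists.
- Weight species equally, since you lack national abundances and rough substitutes can add error. This can also approximate the average over individuals if abundance is unrelated to shell size or tree dwelling. That may not hold for snails, so have the analyst check within your search sites.
- Decide whether monitoring should target typical, unusual or threatened communities.

Request maps of species and record counts too, to expose poorly supported cells. Your searches only validate forests, so visit shortlisted islands before committing. Bring twenty fully prepared species to the first meeting as a trial.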